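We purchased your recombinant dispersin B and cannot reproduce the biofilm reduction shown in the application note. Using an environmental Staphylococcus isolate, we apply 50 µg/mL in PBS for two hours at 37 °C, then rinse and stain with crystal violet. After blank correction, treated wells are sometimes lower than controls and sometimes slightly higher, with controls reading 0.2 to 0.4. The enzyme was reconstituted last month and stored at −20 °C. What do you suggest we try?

The likeliest explanation is that your isolate makes little biofilm that dispersin B can act on. The enzyme cleaves the polysaccharide PNAG (also called PIA), and many staphylococci rely on proteins or extracellular DNA instead. Controls of 0.2 to 0.4 are also low enough for washing variation to hide a modest effect.

The quickest test is to run your isolate beside a known PNAG producer, such as Staphylococcus epidermidis RP62A (ATCC 35984), using your current enzyme and a matched buffer control. Your dose and incubation should be ample for a susceptible biofilm. If the reference biofilm is removed, the enzyme is working and the difference lies with the isolate.

In the same run, try to strengthen the biofilm. Dilute an overnight culture 1:100 into tryptic soy broth with 1% glucose, and separately with 2 to 4% NaCl, which often promotes PNAG production. Grow for 24 to 48 hours without shaking in tissue culture treated plates, trying 30 °C as well as 37 °C. Aim for controls near 1 or above, use six wells per condition, avoid the outer wells and rinse gently by hand. Apply the enzyme before any drying or fixation.

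If the reference biofilm also resists, suspect the enzyme stock. A month at −20 °C would not normally be a concern, but repeated thawing or a frost-free freezer can reduce activity. Compare it with a freshly reconstituted vial, using the buffer in the application note, and store single-use aliquots. If that fails too, please send us the lot number and raw readings so we can investigate.

If only your isolate resists, treat parallel wells for two hours at 37 °C with proteinase K or DNase I, each at 100 µg/mL, supplying magnesium and calcium for the DNase. Removal by either points to a protein or DNA based matrix, for which that enzyme is the better choice. A negative icaA PCR would further support the absence of PNAG.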